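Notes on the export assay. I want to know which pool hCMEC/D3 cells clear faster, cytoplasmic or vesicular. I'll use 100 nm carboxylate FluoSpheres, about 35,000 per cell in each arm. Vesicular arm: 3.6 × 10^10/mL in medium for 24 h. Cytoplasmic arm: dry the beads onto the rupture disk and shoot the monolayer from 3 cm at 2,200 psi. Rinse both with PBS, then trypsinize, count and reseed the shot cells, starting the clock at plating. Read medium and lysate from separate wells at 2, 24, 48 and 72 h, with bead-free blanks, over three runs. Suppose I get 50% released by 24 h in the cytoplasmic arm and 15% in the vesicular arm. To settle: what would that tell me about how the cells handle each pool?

The assay counts any bead in the medium as released, whether a living cell exported it or a dead one spilled it or floated off with it. Could death account for a 35-point gap? If surviving shot cells released 15%, like the vesicular arm, losing cells holding roughly 40% of the beads would give 50% overall. That is plausible after a 2,200 psi shot from 3 cm, especially as the hardest-hit cells probably carry the most beads.

Any toxicity from the average bead load is broadly shared, but only one arm is shot and then trypsinized. Rinsing removes cells that detach immediately, while injured cells that fail to reattach or die overnight enter the medium after the clock starts. Counting at plating misses those losses, bead-free blanks only correct background, and three runs would repeat the same bias. A large signal at 2 h would suggest failed attachment, though a small one wouldn't exclude later death.

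I need to reseed both arms, allow recovery, wash, and then measure the starting load and start the clock. At each time I'll measure LDH release and viable attached cells, and gently spin the medium to separate floating cells from free beads.

As planned, 50% versus 15% would not tell me which pool living cells clear faster. I could claim faster cytoplasmic export only if the gap persists with cell loss far too small to explain it.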